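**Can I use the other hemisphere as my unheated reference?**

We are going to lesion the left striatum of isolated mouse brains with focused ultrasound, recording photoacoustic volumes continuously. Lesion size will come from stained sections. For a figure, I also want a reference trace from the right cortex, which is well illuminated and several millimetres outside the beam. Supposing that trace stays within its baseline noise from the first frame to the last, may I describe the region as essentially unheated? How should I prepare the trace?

**Best answer:** You may. What settles it is that the region lies outside the beam and would be flat for the whole recording.

There is a situation in which a small photoacoustic change misleads. At an ablation focus in isolated mouse brain, imaged at 780 nm, the signal goes up and then heads down while the beam is still on. The core can finish with less gain than the tissue around it, so ranking regions by their increase can put the lesion in the wrong place. Findings on that are mixed across labs, and anyone locating lesions from such traces needs to test the pattern against their own histology.

Your reference would have no rise to reverse. Unsonicated tissue is expected to give a level trace, and you are measuring the lesions from sections anyway. The ordinary procedure is enough:

1. Draw the reference region on an image taken before heating, using anatomy and the known beam path. Use the same placement in each brain.
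2. Average its voxels in every frame.
3. Take the median of that average over the baseline period and call it B.
4. Plot (signal − B)/B for the entire recording, marking when the ultrasound came on and went off.
5. Show the baseline scatter on the same axes, so that readers can see how small a change you could have detected.
6. Confirm for each brain that the trace stays within that scatter, as you propose.

In the legend, say that the region lay outside the beam and showed no change beyond baseline noise. There is no need to fit a heating curve to it. A level trace would fit poorly simply because it contains no rise, and that would say nothing about damage.

Go ahead with the right cortex as your reference, and describe it as essentially unheated.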